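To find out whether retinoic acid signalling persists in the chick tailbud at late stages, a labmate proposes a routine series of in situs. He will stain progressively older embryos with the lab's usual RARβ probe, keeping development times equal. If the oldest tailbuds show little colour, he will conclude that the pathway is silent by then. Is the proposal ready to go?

It needs one change, because that conclusion would be wrong. Late chick tailbuds have active retinoic acid signalling yet give little RARβ colour, and equal development times will not fix this.

He should run his HH19-26 embryos with a probe for Crabp2 and note which regions stain, treating the result as a qualitative picture. That target is clearly expressed in the tailbud, and inhibiting the pathway usually weakens it, which ties the stain to signalling. With Crabp2 as the main readout, he can go ahead.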